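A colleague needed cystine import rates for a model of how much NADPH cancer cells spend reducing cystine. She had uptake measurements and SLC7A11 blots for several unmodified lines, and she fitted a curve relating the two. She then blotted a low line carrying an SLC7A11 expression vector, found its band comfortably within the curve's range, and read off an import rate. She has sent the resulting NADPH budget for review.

The budget probably overestimates the engineered line's NADPH spending. Her curve describes endogenous SLC7A11, and vector-derived protein tends to transport less at the same band strength, even within the natural range. Competition with other transporters for the trafficking partner SLC3A2 is the suspected cause.

She should assay labelled cystine uptake in unstressed engineered and reference cells together, within the linear range, and rerun the model with background-corrected rates per cell. Reaching the rate she assumed will probably take a stronger band. Evidence is too sparse to justify simply discounting her estimate by a set amount.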